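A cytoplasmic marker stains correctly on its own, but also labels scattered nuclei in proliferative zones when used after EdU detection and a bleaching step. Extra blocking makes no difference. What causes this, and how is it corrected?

The likeliest cause is EdU fluorescence that survived bleaching. In paraffin sections, EdU clicked with AZDye 488 stays bright through repeated borohydride treatments, even though similar dyes on antibodies bleach well. The click dye is covalently attached to DNA, so blocking cannot affect it.

Overlay the unexpected nuclei on the original EdU image. Then take a section through the click, bleach and a mock stain without antibodies, and image it with the marker's settings.

1. If the nuclei appear and both labels share a channel, it is carryover. Move the marker to another channel and reserve the EdU channel from the click onward. Other azide dyes or bleaching methods may behave differently, so check with this control before reusing the channel.

2. If they appear but are brighter in a neighboring EdU channel, residual dye is bleeding through. Use narrower filters, sequential acquisition or more widely separated dyes.

3. If the control is clean, the new secondary may be recognizing an earlier nuclear primary, such as Ki-67, if you used one. Bleaching leaves antibodies in place, so switch to a direct conjugate or another host species.

If both labels must share a channel, image the marker first, bleach, confirm it has gone and do the click last. Earlier borohydride treatment does not noticeably impair the reaction. Existing images may still be usable if you measure a cytoplasmic ring outside a slightly expanded nuclear mask.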